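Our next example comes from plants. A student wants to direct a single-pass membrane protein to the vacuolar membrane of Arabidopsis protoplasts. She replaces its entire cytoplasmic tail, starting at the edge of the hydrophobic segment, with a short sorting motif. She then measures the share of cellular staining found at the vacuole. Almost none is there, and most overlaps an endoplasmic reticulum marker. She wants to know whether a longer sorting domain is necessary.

Look at what else she replaced. A cytoplasmic tail commonly begins with lysine or arginine, whose positive charge helps set the end of the membrane helix. Remove it, and a protein bearing a perfectly serviceable motif may never leave the reticulum. A longer domain might cure this merely by supplying that charge.

She should check the original tail and, if she deleted such a residue, put it back both with and without the motif. Beside those she needs her present construct and the bare truncation. When neither addition works alone but the pair does, the likely explanation is that the junction obscured the motif. Substituting an uncharged residue checks for a simple spacing effect.

She should keep the tag small and on the other end, and compare her background-corrected fractions with full-length, untargeted and reticulum-resident controls. Getting out and reaching the vacuole specifically are separate claims.

Will it work in plants? The evidence comes from a single animal receptor, so she has to test it. Until she does, she cannot call the longer domain necessary.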